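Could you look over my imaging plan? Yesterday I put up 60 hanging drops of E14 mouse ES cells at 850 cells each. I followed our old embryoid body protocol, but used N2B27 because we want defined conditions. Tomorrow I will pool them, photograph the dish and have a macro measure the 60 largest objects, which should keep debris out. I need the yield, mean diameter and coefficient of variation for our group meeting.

Remove the 60-object limit first. In N2B27, expect each drop to hold several aggregates, large and small. Getting just one is typical of serum/LIF drops or round-bottomed wells. Your macro would undercount, inflate the mean and understate the variation.

Before pooling tomorrow, take pictures of ten drops, since there is too little evidence to predict your count. Use those pictures to choose a debris threshold that keeps small aggregates, then measure everything above it. Your total should approach 60 × average count per drop × recovered fraction. Present the per-drop counts and a diameter histogram.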